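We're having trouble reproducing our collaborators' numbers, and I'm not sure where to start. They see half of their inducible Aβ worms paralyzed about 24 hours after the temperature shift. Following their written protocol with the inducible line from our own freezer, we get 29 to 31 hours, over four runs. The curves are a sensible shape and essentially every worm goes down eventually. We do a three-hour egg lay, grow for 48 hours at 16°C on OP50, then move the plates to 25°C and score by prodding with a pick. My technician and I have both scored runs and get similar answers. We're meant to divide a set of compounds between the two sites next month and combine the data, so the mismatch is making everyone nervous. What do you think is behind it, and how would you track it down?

First, confirm that your freezer line is the same strain as theirs, including its marker. Rollers (rol-6) tend to paralyze later than lines carrying the same Aβ construct with intestinal GFP. If yours roll and theirs have GFP, both timings could be right, though only running them together will show how much of the gap the strain explains.

If the strains match, I suspect your worms are slightly cooler after the shift, with diverged stocks the next possibility. A consistent delay with complete paralysis suggests the assay itself works.

Log the temperature beside the plates at both sites with calibrated probes, and shift plates unstacked. Swap stocks now, allow two or three generations at 16°C, then run both at both sites. If the delay follows the stock, share one frozen batch. If it follows the site despite matched temperatures, compare larval stage at upshift, then plates and lawns. Score a shared video too, since you and your technician may share a stricter criterion.

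A remaining offset needn't stop the screen. Include same-strain vehicle controls and a common reference compound in every run, and combine effects relative to those controls, accounting for site.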